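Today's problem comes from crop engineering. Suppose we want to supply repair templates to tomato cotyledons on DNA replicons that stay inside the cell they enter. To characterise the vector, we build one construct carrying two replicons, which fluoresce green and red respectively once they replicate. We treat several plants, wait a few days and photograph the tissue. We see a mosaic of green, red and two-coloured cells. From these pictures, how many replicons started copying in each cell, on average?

It is tempting to take the two-coloured fraction of fluorescent cells, f, and calculate a Poisson mean, λ = 4 artanh(f). That requires both colours to found lineages equally often. Our construct delivers them equally, but one can still lag far behind in founding. Mixed cells then become rarer, and we can miss half the founders. By itself, f sets only a floor.

First, for every repeat and dose, count green-only cells, G, red-only cells, R, and cells with both, B.

Second, estimate each colour separately. Among red-positive cells, the chance of having no green founder is exp(−λg), so λg = ln(1 + B/R). By symmetry, λr = ln(1 + B/G). Add them for λ, and take p = λg/λ as the green share. As an exercise, let G be 50, R be 600 and B be 350. You get λ = 2.5 and p = 0.18, whereas the shortcut gives 1.5. Don't derive p from total green and total red cells, because that understates the imbalance.

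Third, if repeats agree on λ, fit one λ per condition, allowing each repeat its own p. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Here Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr uses 1 − p in place of p.

Fourth, bootstrap whole plants for intervals. Report p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)). Your rarer single-colour class governs precision, and if it is empty there is no finite upper bound.

Finally, validate, because two parameters fit one sample's three categories exactly. Check co-delivery with non-replicating reporters, compare linked and separate constructs, and change the dose tenfold. A steady λ argues against delivery being limiting.

Remember that we assumed independent Poisson founders and no spread between cells. We have estimated an average of detectable lineages, and individual cells may hold more.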